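When you add diguanylate cyclases back to a deletion strain, don't assume that a catalytically dead enzyme gives the same baseline as an empty vector. In Shigella flexneri lacking all its annotated intact cyclases, c-di-GMP stays near wild type with an empty vector, but falls below detection by LC-MS/MS when a dead cyclase is expressed from a plasmid. With only the dead control, you would conclude that the deletions had emptied the pool, and overstate the rise caused by active enzyme. Results differ between labs, so check your own strain.

The cause of the drop is unknown. So is its size, because it rests on nondetects in one assay.

Measure the deletion strain with empty vector, active enzyme and dead enzyme, beside wild type with empty vector, under matched conditions. Active versus empty gives the net effect of expression. Dead versus empty gives the effect of expressing inactive protein. Active versus dead tests dependence on catalysis. Know your detection limit, treat nondetects as upper bounds, and confirm with an independent assay, such as a riboswitch reporter.

Use both controls for phenotypes too. The cyclase DgcI reduces invasion and plaque size in cultured cells whether it is active or dead, whereas the other dead cyclases leave invasion intact.

Pseudogenes are a possible source of the remaining pool, though their own catalysis isn't established. Some that retain a catalytic domain beyond a premature stop raise c-di-GMP reporter signal when overexpressed in E. coli. Removing one of these, dgcE, from the Shigella deletion strain puts c-di-GMP below wild type, but some remains even after removing a second. If your strain keeps a pool, look for such genes. A workable screen is to express each through to its intact ortholog's stop codon, against empty vector and a gene lacking the domain. Then delete positive candidates and compare each strain with wild type and its immediate parent.

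The drop applies to induced GG→AA active-site variants in one strain, at mid-log in M63 medium. Inside host cells, bacteria carrying these variants still give a reporter signal that rises and then falls. Whether the drop occurs at native expression, with other inactivating mutations or in other species isn't established, so run both controls there too.

If the controls match at a detectable level, either serves as the c-di-GMP baseline in that condition. If both are undetectable, state the limit and leave the comparison open. If they differ, report both and take the empty vector as the baseline.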